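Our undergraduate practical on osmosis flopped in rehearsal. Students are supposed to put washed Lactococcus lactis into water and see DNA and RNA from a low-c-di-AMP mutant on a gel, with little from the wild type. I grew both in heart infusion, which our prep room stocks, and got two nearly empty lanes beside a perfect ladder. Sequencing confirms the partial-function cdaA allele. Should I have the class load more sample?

Try a different broth first, because loading more helps little if the cells never burst. Heart infusion can leave this kind of mutant fairly resistant to water. So can GM17 or added NaCl, and the effect persists through washing.

Maintain the strains in GM17, but grow the class cultures in unsalted glucose-yeast extract. One liter takes 13.3 g each of glucose and yeast extract, plus 10 mL of 0.1 M K2HPO4. Inoculate at 1:100 and leave at 30°C until the OD600 is around 0.5. Have students pellet 1.5 mL, wash as before and resuspend in 100 µL water. Within a minute, they should start a 3-minute spin at 17,000 × g, then load 20 µL of supernatant.

The mutant should now give the brighter lane. For a rescue control, give each bench some mutant grown in the same broth with 0.2 M NaCl, which should look fainter.

This medium effect has been checked in very few strains, so rehearse with both broths side by side. If nothing appears, look for nucleic acids lost in the washes.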